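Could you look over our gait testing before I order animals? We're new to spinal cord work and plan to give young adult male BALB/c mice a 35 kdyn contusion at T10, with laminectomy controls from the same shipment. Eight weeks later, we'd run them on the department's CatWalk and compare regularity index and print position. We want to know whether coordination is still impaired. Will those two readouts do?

Your mice are BALB/c, and in males of that strain both readouts detect this injury at eight weeks. Go ahead with them.

The strain matters because the same experiment can falsely suggest recovery in A/J males. Their shams already have abnormal print positions and regularity near 50%, and neither measure clearly distinguishes the injured animals. BALB/c shams walk with regularity of about 80–90%, and contused mice can be told apart from them.

I would run it in the ordinary way:

1. Randomize mice to contusion or laminectomy, and code the cages so that whoever records and scores the runs is blind to group.
2. Accustom the animals to the walkway, then record preoperative crossings. Keep the camera and detection settings constant between sessions.
3. At week eight, collect at least three uninterrupted crossings from every mouse and save the speeds. Mix the groups in the testing order, and repeat runs in which an animal stops, rears or turns.
4. Review the footprint labels, because a misidentified paw can look like a stepping error.
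5. Export regularity index, which is the number of normal step patterns multiplied by four, divided by total paw placements, and expressed as a percentage. Also export print position, the distance between a hindpaw print and the preceding forepaw print on the same side.
6. Average the runs within each mouse, and compare the injured group with your BALB/c laminectomy controls. Give differences with confidence intervals, and check whether walking speed accounts for them.
7. Report routine Basso Mouse Scale scores alongside the walkway results.

There is no reason to switch to girdle and four-paw support, the measures that help in A/J, since they can miss mild contusion in BALB/c. Order the animals and keep regularity index and print position as your main outcomes.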